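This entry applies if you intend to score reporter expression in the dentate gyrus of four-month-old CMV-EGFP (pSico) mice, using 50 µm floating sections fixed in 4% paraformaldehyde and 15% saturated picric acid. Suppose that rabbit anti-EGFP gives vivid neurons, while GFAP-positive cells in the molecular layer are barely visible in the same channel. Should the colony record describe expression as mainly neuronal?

Not on this evidence. Routine staining shows astrocytic EGFP weakly in these sections, and extending the Triton X-100 step does not solve it. Heating produces much stronger labeling, possibly through better epitope exposure or antibody entry.

Block spare sections, then heat them for 15 minutes at 80°C in 0.1 M Tris with 50 mM glycine, pH 8.0. Follow with anti-EGFP and anti-GFAP from different hosts. Process transgene-negative sections identically, including imaging, to reveal background and GFAP crossover. Base the colony record on the heated sections, accepting only astrocytes brighter than the controls.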